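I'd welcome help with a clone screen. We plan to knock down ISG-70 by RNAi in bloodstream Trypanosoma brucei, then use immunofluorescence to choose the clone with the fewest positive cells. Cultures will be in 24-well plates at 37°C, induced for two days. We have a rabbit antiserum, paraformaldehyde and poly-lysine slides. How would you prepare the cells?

Your screen treats failure to bind as proof that a protein has gone. But a label also fails when its site is blocked. The membrane protein TMC1 from mice, for example, takes up little surface label even when it is on the surface, probably because most of its reactive groups lie against the membrane.

ISG-70 sits within the variant surface glycoprotein coat. If your preparation makes that coat impassable, every clone will resemble a perfect knockdown, including the useless ones.

Fixing at 37°C does remove ISG-70 staining, apparently by cross-linking the coat over it, and Triton is no cure. So chill and wash before fixing. Transfer each sample into five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose. Pellet at 4°C, wash and resuspend cold, then add an equal volume of chilled 6% paraformaldehyde for 10 minutes at 0°C. Score a clone only if its uninduced cells stain clearly after that same cold preparation.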